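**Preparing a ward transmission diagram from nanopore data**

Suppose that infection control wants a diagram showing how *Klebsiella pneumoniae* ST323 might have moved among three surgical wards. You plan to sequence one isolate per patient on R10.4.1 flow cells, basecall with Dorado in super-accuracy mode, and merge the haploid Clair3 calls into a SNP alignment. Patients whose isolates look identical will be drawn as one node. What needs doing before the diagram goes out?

Verify that the identical isolates really are identical. In ST323 reads of this kind, Clair3 v1.0.10 with the r1041_e82_400bps_sup_v430 model labels some well-supported SNPs heterozygous, and `--haploid_precise` removes them without warning. A merge that fills absent positions with the reference base can then collapse separate nodes into one.

1. Map reads at about 100× depth, retaining repeats where long reads map uniquely. Validate mapping and assembly calls against Illumina on a subset of your isolates.
2. Start Clair3 with `--haploid_precise --no_phasing_for_fa`. Relax the Illumina-style cutoffs of quality 30 and allele frequency 0.9 to suit the caller. A frequency near 0.66 can work.
3. On a few alignments, run PACU or BCFtools, and repeat Clair3 without `--haploid_precise`. This step matters most, because looser cutoffs cannot bring back a call that is absent from the file.
4. List the sites that the second caller passes but Clair3 labels heterozygous. Inspect their depth, mapping quality and base counts on each strand.
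5. If SNPs are disappearing, the first remedy to try is pooling candidate positions from both callers and all isolates, then recounting bases in every isolate. Clair3's positions alone will not do, since a SNP dropped in every carrier never appears among them.
6. Restore variants that dominate both strands at normal depth with unique mapping. Write N for ambiguous bases, or resolve them by Illumina or Sanger sequencing. Avoid admitting all heterozygous calls, which probably introduces more errors than it removes.
7. Compare borderline clusters with polished assemblies, since neither mapping nor assembly is always the more accurate.

Draw the diagram from the checked alignment, and merge two patients into one node only after the second caller also finds no difference between their isolates.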